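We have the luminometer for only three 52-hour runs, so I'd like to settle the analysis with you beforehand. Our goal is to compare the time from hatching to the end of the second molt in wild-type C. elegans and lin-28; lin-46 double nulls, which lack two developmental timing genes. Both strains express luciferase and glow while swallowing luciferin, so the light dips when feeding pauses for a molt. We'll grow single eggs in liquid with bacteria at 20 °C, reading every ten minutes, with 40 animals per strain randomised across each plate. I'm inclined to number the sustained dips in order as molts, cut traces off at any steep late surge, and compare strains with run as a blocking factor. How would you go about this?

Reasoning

The genotype matters first, because numbering dips only works if the second dip is the second molt in both strains. Loss of lin-28 alone makes animals skip second-stage cell fates and usually stop molting early, but loss of lin-46 largely suppresses that, and the double normally completes four molts. Besides, we are timing the second molt whichever cell fates accompany it, so any remaining patterning defect would not change our count.

The light reports more than feeding, since it also depends on ATP, oxygen and the amount of luciferase. One strain could therefore be dimmer without being slower. However, multiplying a trace by a constant leaves its transitions in the same places, and a molt lasts roughly two hours, or about twelve readings, so it should stand apart from brief pauses. The eggshell largely keeps luciferin out, so the first rise also gives each animal its own starting time. Ten-minute sampling adds only a few minutes of error per interval, which shrinks further across 120 animals per strain.

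Cutting at a surge could bias us if it removed slow animals before their endpoint. A late surge could come from an animal rupturing and exposing its luciferase to the medium, but vulval rupture belongs near adulthood, well after the second molt. The run length also looks comfortable. At 20 °C, that molt ends roughly 25 to 30 hours after hatching, so even allowing twelve hours for an egg to hatch leaves ten hours spare.

Finally, the liquid culture sets food supply and temperature as well as delivering substrate. One young larva is unlikely to exhaust its bacteria or accumulate enough pheromone to head towards dauer. Randomisation spreads evaporation and temperature gradients across both strains, while blocking absorbs shifts between runs.

I am fairly confident that none of these threatens the comparison. We should go ahead as you propose, numbering the sustained dips, trimming late surges and comparing strains with run as a block.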